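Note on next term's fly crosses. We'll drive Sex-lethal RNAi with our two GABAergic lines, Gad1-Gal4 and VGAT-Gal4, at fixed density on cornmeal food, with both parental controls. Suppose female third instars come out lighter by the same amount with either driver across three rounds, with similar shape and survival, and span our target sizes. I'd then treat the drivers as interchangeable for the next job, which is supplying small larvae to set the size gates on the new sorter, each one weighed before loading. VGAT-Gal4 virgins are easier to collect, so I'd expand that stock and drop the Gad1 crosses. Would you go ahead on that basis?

Equal weight loss would not prove that Gad1-Gal4 and VGAT-Gal4 act through identical neurons, since their expression can differ in strength and extent. That would matter for a claim about the growth circuit. Setting size gates only requires larvae with suitable physical properties, and both crosses are stipulated to span the targets with similar shape and survival over three rounds.

A sorter generally reads length and optical extinction, so equal mass could in principle hide a difference in signal. At similar shape and density, though, length scales with the cube root of mass, and even a 10% weight mismatch gives only about 3% in length. Individual weighing should keep mismatches below that, provided the balance resolves a small fraction of a larva weighing one or two milligrams. Nothing described suggests an opacity difference large enough to move the gates.

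Sex-lethal knockdown should mainly shrink females, so about half of the knockdown progeny will be useful as reduced-size females. This affects yield equally for both drivers, and a few bottles should still provide hundreds. Any male, younger larva or weakly affected female enters with its measured weight, so variation in knockdown will not silently mislabel a size standard. Easier virgin collection directly improves supply.

Yes, the drivers are very likely interchangeable for this job. Expand VGAT-Gal4, run the cross as tested, and drop the Gad1 crosses.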